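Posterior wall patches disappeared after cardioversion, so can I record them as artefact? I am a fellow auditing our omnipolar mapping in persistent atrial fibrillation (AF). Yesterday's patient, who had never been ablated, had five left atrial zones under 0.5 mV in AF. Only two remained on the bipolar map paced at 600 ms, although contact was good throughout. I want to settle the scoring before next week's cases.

Record those three as indeterminate. Slow pacing gives tissue time to recover between beats, so an area that performs poorly at AF rates can produce a normal signal. The large majority of such patches can be expected to come back when you pace quickly.

Next week, follow the 600 ms map with one at 250 ms before any ablation. Leave the catheter, settings and pacing site unchanged, and collect a similar number of points. Accept only 1:1 captured beats and pause if pressure falls. Anyone who needs a slower interval should be analysed separately.

Compare sites within 3 mm, using 0.5 mV everywhere. A patch that persists at 600 ms is fixed, one that returns only at 250 ms is functional, and one absent from both is unconfirmed. Give all three counts, plus fixed and functional together as a share of the zones tested at both rates.

Support for this is still thin, so verify that your AF voltages lie closer to the fast map. A returning patch is not automatically an ablation target.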